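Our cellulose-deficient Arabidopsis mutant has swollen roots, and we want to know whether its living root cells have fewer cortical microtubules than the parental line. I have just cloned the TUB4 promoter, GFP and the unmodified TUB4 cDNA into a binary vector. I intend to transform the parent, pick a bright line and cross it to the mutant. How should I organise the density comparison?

The usual course is to cross in a bright line and count filaments, but wild-type GFP-TUB4 remains mostly cytosolic in roots. Your counts would reflect poor incorporation and could hide a real difference between genotypes.

Before transforming, mutate Thr166 of TUB4 to alanine, numbering from the tubulin start methionine. This greatly improves root labelling. Keep GFP at the N-terminus and retain about 1.5 kb of native promoter, since 35S-driven expression harms seedlings.

Inspect the roots of roughly ten independent lines for crisp filaments and little haze. Normal growth has only been described qualitatively, so check elongation, skewing and cell-file twisting against untransformed plants. Then cross a good line to your mutant and compare siblings homozygous for the same insertion.

In matched root zones, calculate density as filament crossings divided by the length of a line drawn across the cell. Confirm the result with anti-tubulin staining in both genotypes, which separates a real loss of microtubules from a failure to label them.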